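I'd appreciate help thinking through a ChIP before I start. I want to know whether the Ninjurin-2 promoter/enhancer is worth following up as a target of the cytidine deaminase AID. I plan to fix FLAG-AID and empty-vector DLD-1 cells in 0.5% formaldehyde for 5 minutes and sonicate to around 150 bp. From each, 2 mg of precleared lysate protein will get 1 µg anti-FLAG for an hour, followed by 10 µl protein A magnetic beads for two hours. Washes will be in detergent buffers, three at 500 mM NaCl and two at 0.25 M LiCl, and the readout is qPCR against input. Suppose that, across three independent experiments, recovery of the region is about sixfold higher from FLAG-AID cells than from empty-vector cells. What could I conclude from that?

The DNA counted at the end has to survive fixation, shearing, capture and washing. Light fixation loses transient contacts, 150 bp fragments lose templates unless the amplicon is short, and protein A captures mouse IgG1 antibodies such as M2 rather poorly. These losses reduce yield, but they give no reason for sixfold greater recovery from FLAG-AID cells. Normalising each sample to its own input also corrects for differences in the amount of the locus.

DNA could reach the eluate by sticking directly to the beads. However, the empty-vector sample meets the same beads, antibody and washes, so that route is already in the denominator. It would have to be about six times more efficient in one lysate across three experiments, which is implausible after preclearing and five stringent washes. Shared background would tend to compress the ratio.

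The remaining route is through FLAG-AID itself, which when overexpressed may crosslink to open, transcribed chromatin fairly broadly. This could account for some or much of the enrichment. It would still be AID-dependent recovery, but it limits any claim of preference for Ninjurin-2. Testing a silent region and an unrelated active promoter in the same eluates would measure that preference.

Provided the qPCR signals are within the quantifiable range, the result would support association of FLAG-AID with this region in DLD-1 cells, and the locus would be worth following up. Selectivity, direct DNA contact, deamination and regulation by endogenous AID would be the questions for that follow-up.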